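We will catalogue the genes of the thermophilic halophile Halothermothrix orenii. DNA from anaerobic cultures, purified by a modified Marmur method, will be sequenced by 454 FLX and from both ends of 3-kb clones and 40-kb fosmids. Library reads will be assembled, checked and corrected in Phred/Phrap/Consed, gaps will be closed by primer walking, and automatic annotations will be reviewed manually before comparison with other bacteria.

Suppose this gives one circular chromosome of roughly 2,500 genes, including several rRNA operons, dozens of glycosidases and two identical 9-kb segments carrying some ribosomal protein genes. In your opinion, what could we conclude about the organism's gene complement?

Let's start with the two identical 9-kb segments, since ribosomal protein genes usually occur once. Could we have placed one region in two locations? Neither a 454 read nor a 3-kb clone spans 9 kb, so those alone would leave the arrangement uncertain. But our 40-kb fosmids reach across it into unique sequence. An invented copy would distort their apparent lengths by about 9 kb or put their ends in conflicting places, and each copy would have about half the usual read depth. Such an error is unlikely to survive checking and finishing with these libraries. The same reasoning covers the shorter rRNA operons, and a recent duplication or gene conversion readily explains identical copies.

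Now, what differs between our genome and the comparison genomes besides biology? They may have been annotated with different gene callers and naming thresholds, and those errors won't necessarily cancel. That could shift counts of short hypothetical genes or move a few enzymes between families, so we shouldn't make much of small differences. It would hardly create dozens of manually reviewed glycosidases with recognisable catalytic domains.

So we can conclude that we have an essentially complete catalogue for this strain: about 2,500 genes on one circular chromosome, several rRNA operons, and a real duplication giving second copies of some ribosomal protein genes. The glycosidases indicate a broad potential for using carbohydrates, although their exact substrates and expression remain predictions. Because the chromosome is closed, we can also reasonably treat well-conserved genes that we cannot find as absent.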